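A test that depends on one local feature is silent about variants that lack it.

Antithrombin, for instance, binds only certain 3-O-sulfated motifs in the sugar chain heparan sulfate. Delete one sulfating enzyme and binding can vanish, although mass spectrometry still finds most of the modification in other structures.

Or take RNA sequencing that captures only monophosphate ends. A cut leaving a hydroxyl is invisible at its true position. In one Bacillus mutant, it appears two nucleotides downstream, after an unidentified activity has trimmed it. Both methods define an event too narrowly.

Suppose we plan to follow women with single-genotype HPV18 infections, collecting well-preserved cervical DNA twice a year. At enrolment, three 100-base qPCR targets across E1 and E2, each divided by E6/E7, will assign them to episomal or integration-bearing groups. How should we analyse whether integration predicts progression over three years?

Everything downstream rests on those groups. Our targets, like antithrombin and the capture step, respond to just one class of event: disruption of those few hundred bases. Breaks between them or in the late genes register nothing. Women carrying them join the episomal group, which will tend to blur any real difference in outcome. And unlike the trimmed RNA, they leave no displaced signal to warn us.

So settle the classification before the statistics. Span E1 through L1 with five similarly sized, genotype-specific amplicons of 1–2 kb, and verify their efficiencies. Use each woman's minimum ratio to E6/E7, since averaging dilutes a single break. Provisionally, above 0.9 is presumed episomal, 0.1–0.9 is mixed, and below 0.1 is integrated. Then compare progression with and without the high-load negatives, in which episomes can still mask integrants.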